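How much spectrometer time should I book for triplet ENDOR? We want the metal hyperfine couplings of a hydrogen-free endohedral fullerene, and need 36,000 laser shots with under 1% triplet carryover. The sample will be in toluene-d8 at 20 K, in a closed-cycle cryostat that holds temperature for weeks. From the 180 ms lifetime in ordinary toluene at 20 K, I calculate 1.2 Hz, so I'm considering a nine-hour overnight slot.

Running out of helium is the usual overnight worry, but your closed-cycle system takes care of that.

What I'd question is that the entire booking scales with one long lifetime, taken from a sample of different composition. Every route out of an excited state adds its bit to the decay rate. When the bits total only a few per second, weakening an otherwise negligible route makes you wait noticeably longer.

Your total is about 5.6 s⁻¹, and the route being weakened runs through the solvent, probably through its C–H vibrations. If a little over 1 s⁻¹ disappears, 1.2 Hz leaves about 3% of the triplets alive. You would have to abandon your carryover limit, or slow down and finish the night about a fifth short of your shots even at the fastest permissible rate.

Budget for a longer-lived triplet, because swapping only the frozen solvent for its deuterated form can add roughly a third, even for a molecule without hydrogens. Multiplying by 1.3 to 1.4 gives about 235 to 250 ms, for which 0.8 Hz is suitable. That makes 12.5 hours of acquisition, so book about 15 to cover tuning and a lifetime measurement.

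Do that measurement first, since the multiplier isn't well established across compounds. At 0.5 Hz, step the delay after the flash out to 1.5 s and fit the slow absorptive decay by itself. Set f no higher than 1/(4.6τ), check that halving it gives the same signal per shot, and allow 36,000/f seconds for the run.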